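Dear Student,

How far does "specific" travel? The dye QUMA-1 reports four-stranded RNA in human cells, but in fixed malaria parasites much of its glow comes from DNA, probably from chromosome ends. Read as usual, it exaggerates the RNA.

Likewise, a PCR band pattern taken to mean Listeria serotype 1/2b also appears in other serotypes that have gained or lost marker genes, swelling the 1/2b tally. Both tests meet things that their reputations never allowed for.

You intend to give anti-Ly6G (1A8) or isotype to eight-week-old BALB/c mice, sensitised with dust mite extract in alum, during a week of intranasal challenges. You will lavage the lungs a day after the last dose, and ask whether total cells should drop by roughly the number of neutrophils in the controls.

That forecast assumes that one tag selects one population, and wherever a tag is shared, the tally includes bystanders. Your counterpart to the parasite DNA and the misfiled strains is the eosinophil. I suspect that eosinophils will fall too, which the total alone may not reveal, and that neutrophils would get credit for any effect of their loss.

Eosinophils in type 2-inflamed lungs can express Ly6G and disappear alongside neutrophils, probably through direct depletion, although reduced recruitment may contribute. The size needs measuring in your model. Stain eosinophils from challenged mice given no 1A8, with a fluorescence-minus-one control for dim Ly6G. Then count each population in both groups without Ly6G. If eosinophils fall, compare an anti-CCR3 arm and its isotype before assigning any effect to neutrophils.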